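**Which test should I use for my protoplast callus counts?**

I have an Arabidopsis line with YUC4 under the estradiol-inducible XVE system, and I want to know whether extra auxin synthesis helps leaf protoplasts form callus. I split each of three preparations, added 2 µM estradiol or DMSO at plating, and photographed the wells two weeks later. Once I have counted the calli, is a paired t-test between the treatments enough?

**Best answer**

You need wild type first. XVE can leak, and a little extra auxin synthesis may be all these cells need. Your DMSO wells could already have the full benefit, with estradiol adding nothing or overshooting. Your test would then make a helpful gene look useless or harmful.

Prepare both genotypes together, at equal density in your normal hormone medium. Give each an untreated well, plus 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO. Run that series at plating and, in separate wells, just before the first divisions, around day 4. The later start can work better.

Score calli per protoplast plated on day 14. With three isolations as blocks, **test transgenic against wild type under every identical treatment, including those without estradiol**, and correct for multiple tests.

If the uninduced line wins, check its YUC4 transcript by RT-qPCR and try an independent line. If it matches wild type in both transcript and callus, your paired test is fine. These doses and days rest on limited evidence, so adjust them for your line.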